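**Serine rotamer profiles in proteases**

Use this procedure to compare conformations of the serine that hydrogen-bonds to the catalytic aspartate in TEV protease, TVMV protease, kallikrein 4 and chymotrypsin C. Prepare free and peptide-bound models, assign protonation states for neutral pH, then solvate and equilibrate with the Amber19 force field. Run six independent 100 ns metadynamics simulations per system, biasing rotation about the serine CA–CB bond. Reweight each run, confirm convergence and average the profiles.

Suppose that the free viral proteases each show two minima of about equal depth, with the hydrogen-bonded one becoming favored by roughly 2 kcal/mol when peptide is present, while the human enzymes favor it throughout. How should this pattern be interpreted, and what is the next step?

If this conclusion proved wrong despite six converged runs, the cause would be something they all share, most obviously the force field. Fixed charges omit polarization and could misrank the serine rotamers by roughly 1 kcal/mol. However, this is an ordinary hydroxyl–carboxylate hydrogen bond with no bonds breaking, and much of the error should cancel between free and bound forms of the same enzyme. Erasing your shift would require a peptide-specific error of about 2 kcal/mol in both viral proteases. That is unlikely, although the exact equality of the free minima is less secure.

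The other shared input is the starting model. Biasing the side chain will not sample slow loop rearrangements or alternative protonation of the viral cysteine–histidine pair. Those could alter the magnitude, but nothing here suggests a faulty model, and the same response in two viral enzymes, with a contrasting one in both human enzymes, argues against an isolated preparation error.

I would interpret this as a credible prediction that substrate binding orders the viral active sites, while the human ones are already organized. At room temperature, 2 kcal/mol shifts the hydrogen-bonded share of the two states from about 50% to roughly 97%. This is structurally reasonable because the backbone around this serine contacts the substrate, although it does not yet establish a catalytic benefit. Next, compare the predicted rotamers with electron density in free and bound structures, check the shift with the alternative catalytic protonation state, and measure kcat and KM for serine-to-alanine variants to test whether the interaction matters for function.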